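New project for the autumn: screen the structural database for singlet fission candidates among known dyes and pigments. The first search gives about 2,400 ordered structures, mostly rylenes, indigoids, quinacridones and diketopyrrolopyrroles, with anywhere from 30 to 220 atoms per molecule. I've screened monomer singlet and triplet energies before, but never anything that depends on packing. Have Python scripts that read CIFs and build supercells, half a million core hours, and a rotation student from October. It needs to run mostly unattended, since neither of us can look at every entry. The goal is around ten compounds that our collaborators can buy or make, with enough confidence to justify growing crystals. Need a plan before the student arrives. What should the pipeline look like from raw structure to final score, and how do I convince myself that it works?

I'd build a funnel that filters on energetics, ranks on packing, and saves expensive calculations for the last few dozen. Your 2,400 structures are affordable, so reliable automation is the main job.

First rebuild whole molecules, normalise hydrogen positions, check formulas and charges, and merge redeterminations while keeping polymorphs. Trim alkyl chains to methyl for monomer energies, saving the full coordinates for the pairs. Make every step restartable, and log failures rather than scoring them as zero.

Optimise each unique chromophore and calculate S1, T1 and T2 with your usual method, calibrated against experiment by family. Keep S1 minus twice T1 above about −0.4 eV, since triplet errors double. Flag competing decay, especially proton transfer and isomerisation in indigoids, and have your collaborators veto impractical compounds now.

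For survivors, extract symmetry-unique pairs with core contacts within 5 Å. Trim without moving the cores, and have the script keep each chain through any atoms touching the partner's π core. In perylenediimides, losing those contacts can change the coupling enough to misrank packings. Calculate frontier orbital transfer integrals by double-zeta DFT, and put them in a small Hamiltonian containing local, charge transfer and triplet pair states. Include dielectric screening, because charge transfer energies strongly affect the coupling. Rank by a Marcus-type rate summed over neighbours, keeping excimer risk and triplet escape as separate flags. Then check the best 30 to 50 with nonorthogonal CI or a spin-flip method. I'd allow 100,000 core hours for screening, 250,000 for refinement and the rest for validation and reruns.

Before October, assemble about 20 measured crystals, including tetracene, pentacene, several perylenediimides and diketopyrrolopyrroles, and known poor performers. Polymorphs are especially useful because they isolate packing. Hold a third back from tuning, and require the full score to beat monomer energies alone. If it doesn't, select on energetics and use packing only to reject weakly coupled crystals. Have the student reproduce this set, compare trimmed and untrimmed couplings for a few pairs per family, then inspect 30 random entries, including rejects.

Choose ten across several families that stay near the top when energies shift by 0.1 eV and slips by 0.2 Å. Confirm each grown crystal's unit cell before spectroscopy, since the prediction belongs to that polymorph.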